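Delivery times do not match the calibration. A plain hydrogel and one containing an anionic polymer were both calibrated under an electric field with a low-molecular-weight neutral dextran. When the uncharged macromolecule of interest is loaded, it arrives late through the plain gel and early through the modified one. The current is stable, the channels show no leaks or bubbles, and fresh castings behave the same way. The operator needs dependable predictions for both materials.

The likely cause is that the calibrant and cargo differ in size. Crosslinked gelatin can slow large molecules by about half even at 2%, while an anionic additive can make them outpace small ones. These errors compound when one gel is divided by the other. The pattern is not well established and varies between laboratories, so confirm it as follows.

1. Load both gels with a dextran series, such as 3, 10 and 70 kDa, that includes the cargo's approximate size. Use the working medium and at least three channels each.
2. Determine each field as current times measured resistance divided by channel length.
3. Record the front for equal times with power on and off. Divide the velocity difference by the field.
4. Find S, the large-tracer mobility over the small-tracer mobility, in each gel. Correct the comparison with ratio_large = ratio_small × S_charged/S_plain.

Base future timings on the size-matched mobility. If large tracers lead, check for residual charge before accepting or dismissing the result. If the mismatch persists, check the cargo's charge too, since neutral tracers do not capture electrophoresis.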